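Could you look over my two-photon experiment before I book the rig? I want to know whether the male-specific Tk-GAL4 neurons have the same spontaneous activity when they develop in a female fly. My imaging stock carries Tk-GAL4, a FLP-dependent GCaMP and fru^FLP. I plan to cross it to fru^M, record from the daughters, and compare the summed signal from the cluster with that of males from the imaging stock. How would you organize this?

Change the stock before you record. Your daughters would be fru^M/fru^FLP, and the allele opposite fru^M affects how completely this cluster is specified. The fru^4-40 deficiency gives the male complement, whereas a wild-type allele gives only part of it. Because fru^FLP is hypomorphic, you cannot assume it acts like either. A smaller summed signal might simply mean fewer cells.

1. Replace fru^FLP with Otd-nls:FLPo, which restricts labeling to the brain without altering fru.
2. Introduce fru^4-40 into the imaging stock, recombining it with third-chromosome transgenes where necessary.
3. Record from fru^M/fru^4-40 females and males. Add +/+ and +/fru^4-40 males to reveal effects of the alleles, and check that females without fru^M lack the cluster.
4. Locate the neurons by their projections, then fix each brain and stain for FruM. Count them, including dim ones. Males should have about five to six per side.
5. Report activity per identified cell alongside the summed signal.

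If the counts agree, a remaining difference in activity cannot be blamed on missing members of the cluster.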